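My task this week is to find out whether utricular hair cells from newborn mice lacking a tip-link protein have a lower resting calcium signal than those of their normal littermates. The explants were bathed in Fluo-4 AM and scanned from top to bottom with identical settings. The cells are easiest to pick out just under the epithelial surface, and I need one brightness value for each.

That convenient upper layer could hide a difference, because apical organelles appear to trap AM dye and stay bright without transduction. If they supply half the control light, a true ratio of 0.5 reads as 0.75. I will reslice each cell lengthwise, measure mean intensity from halfway down the soma to just inside its base, and divide by the littermate control mean. This guidance comes from chick cochlea, so I will first plot apex-to-base profiles in both genotypes and lower the boundary for both if puncta reach it.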